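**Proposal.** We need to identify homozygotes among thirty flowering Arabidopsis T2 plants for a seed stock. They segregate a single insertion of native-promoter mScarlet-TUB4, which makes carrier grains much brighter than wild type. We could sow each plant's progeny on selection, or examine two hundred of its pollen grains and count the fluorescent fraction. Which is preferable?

**Review.** Multiple insertions would ordinarily confuse such ratios, but this line has only one.

I did pause at using a structural marker in a cell where it may not localise. Dispersed label can make an intact structure seem absent, and tagged tubulin can do just that in Arabidopsis grains, for reasons not yet demonstrated. Labs differ on this, so anyone studying the arrays should check by immunostaining and consider a tagged MAP4 binding domain.

That error, though, requires a conclusion about where the fluorescence sits. You are asking only whether a grain has any, and a diffuse carrier counts exactly as a filamentous one does.

Count the pollen, which saves waiting for seed. Set the threshold with wild-type grains and ignore shrivelled ones. Expect about half to fluoresce in hemizygotes, and keep seed from plants in which essentially all do.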